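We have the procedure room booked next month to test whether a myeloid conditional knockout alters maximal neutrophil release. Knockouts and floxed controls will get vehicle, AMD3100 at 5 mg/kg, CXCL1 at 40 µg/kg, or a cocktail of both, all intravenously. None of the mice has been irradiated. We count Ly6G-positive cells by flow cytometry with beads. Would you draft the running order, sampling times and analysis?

The cocktail is the part to change. Those doses are tolerated individually, yet simultaneous delivery can cause rapid death regardless of whether a mouse carries your mutation. Separating them in time has avoided apparent harm, so build the day around two injections.

1. Fix the timing. Inject AMD3100 at minus 20 minutes and intravenous CXCL1 at time zero. Keep the solutions apart, and do not compress the gap if you fall behind. Nothing establishes that a shorter interval or the opposite order is safe.

2. Rehearse with a few animals of both genotypes. Use your actual routes, settle humane endpoints with veterinary staff, and have someone watch continuously after the second injection. Any distress should stop dosing until you have reviewed dose, route and interval.

3. Match the other arms. They receive AMD3100 then vehicle, vehicle then CXCL1, or vehicle twice, always 20 minutes apart. This keeps handling and timing comparable.

4. Find the peak. Draw a small sample before the first injection and again at 60, 120 and 180 minutes.

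5. Set dilutions. In controls, anticipate about an eightfold rise with either agent and 10- to 14-fold with both. The effect is close to additive and tops out near twice a single agent, so dilute combination samples twofold further and adjust after the rehearsal.

6. Analyze by animal. Fold mobilization equals the absolute neutrophil count divided by that mouse's predose count. Present both measures, because a knockout that starts low can show a large ratio with few cells. Verify that combination animals remain well and have higher counts than both single-agent arms.

The danger is poorly documented, and results from other groups are mixed. Its size in unirradiated mice like yours is unknown, and it may not extend to lower doses or subcutaneous delivery. Use step 2 to check tolerance locally, and keep the delay as your default.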